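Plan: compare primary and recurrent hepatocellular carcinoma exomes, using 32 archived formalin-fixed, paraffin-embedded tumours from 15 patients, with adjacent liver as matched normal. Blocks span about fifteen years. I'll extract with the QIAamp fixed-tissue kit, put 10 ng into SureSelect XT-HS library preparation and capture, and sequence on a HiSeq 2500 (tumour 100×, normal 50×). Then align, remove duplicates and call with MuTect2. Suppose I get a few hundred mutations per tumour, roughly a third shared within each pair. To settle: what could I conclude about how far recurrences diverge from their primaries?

Only 10 ng from old blocks means few usable templates, so one formalin-deaminated cytosine can become a convincing C>T call. Such damage is random, so matched liver and duplicate removal won't eliminate it, and it will appear private to each tumour. These cancers typically carry roughly 50–150 coding mutations, so artefacts could explain much of the unshared two thirds.

Shared calls support common ancestry, but divergence is probably overstated and cannot yet be quantified. Repair with uracil-DNA glycosylase, increase input, apply orientation-bias filtering, and check private calls for low-frequency C>T excess tracking block age. Confirm them in independent libraries, with adequate coverage in the partner tumour, before estimating divergence.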